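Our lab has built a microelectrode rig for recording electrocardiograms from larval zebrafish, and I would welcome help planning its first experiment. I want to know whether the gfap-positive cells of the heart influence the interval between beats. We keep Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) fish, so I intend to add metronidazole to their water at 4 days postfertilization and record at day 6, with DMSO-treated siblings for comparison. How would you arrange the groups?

Change the drug delivery first. Your line also makes nitroreductase in the central nervous system, so a bath puts those cells at risk, and an electrical trace cannot tell you which loss altered the rhythm.

Delivered through the caudal vein, metronidazole kills the cardiac gfap-positive cells and speeds the heart, so expect shorter intervals. The retina shows no detectable loss, although the support for that is a little fluorescence data from larvae that may have been chosen for intact retinas.

On day 4, inject one group with light-protected 10 mM metronidazole and another with DMSO vehicle. Before any fish reaches the rig, measure mCherry in its heart and retina. Accept a treated larva only if its heart is dimmer than those of controls and its retina is just as bright.

On day 5, prepare two drug-free groups. Laser-ablate the cardiac gfap-positive cells in one and gfap-negative cardiac sites in the other. Record all four groups on day 6, and credit the cardiac cells with the interval change that injection and laser share.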